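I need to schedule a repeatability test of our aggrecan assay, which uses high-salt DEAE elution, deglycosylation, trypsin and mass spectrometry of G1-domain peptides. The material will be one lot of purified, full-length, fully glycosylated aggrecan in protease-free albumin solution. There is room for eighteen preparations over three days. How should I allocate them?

Only one eluate gets measured, so should some slots go to the discards? A capture step shortchanges any form of the target that binds poorly, as when DNA cleanup beads leave the shortest strands in the liquid. In aneurysmal aorta, G1 cut away from its charged sugar chains elutes early, leaving less G1 signal after enrichment than before.

That requires cleavage, though. My aggrecan is full-length, and meets no protease until after the column. Every G1 domain will travel with its chains, so there is no separate population to chase.

All eighteen slots can go to the standard procedure. I'll run six independent preparations daily, collect the high-salt peak, randomise injections, and calculate variation within and between days.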